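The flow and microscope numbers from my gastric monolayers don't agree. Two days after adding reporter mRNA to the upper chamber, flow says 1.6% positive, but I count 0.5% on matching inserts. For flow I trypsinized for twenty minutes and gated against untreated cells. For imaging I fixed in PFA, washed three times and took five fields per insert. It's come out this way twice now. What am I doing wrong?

Probably nothing major. Flow detects dim cells that you miss by eye, especially against membrane background after fixation, so it often reads higher. However, untreated cells are a weak control, because delivery stress can raise autofluorescence enough to put an extra 1% in your gate.

Check that first by plotting your existing data as reporter against a neighbouring empty channel. Autofluorescent cells lie on the diagonal, while real positives shift along the reporter axis. Next time, gate on live singlets using cells given the same vehicle with nonfluorescent mRNA, and collect at least 30,000.

Five fields may also contain only a handful of positives and miss patches near the rim. Tile the whole insert, count nuclei for the denominator, and stain with an antibody against the reporter in far-red. If the count approaches 1.6%, you were missing dim cells.

The two preparations can also select different cells. Washing removes loosely attached positives, so image one insert live and again after fixation. Primary cultures can carry unpolarized cells on top of a sealed sheet, which meet the dose first and may inflate flow counts. Check confocal side views with nuclei and ZO-1 stained, and tally positives above the junctions separately. Some may have been transfected within the sheet and then extruded, so check an earlier time point before discounting them. Trypsin can leave firmly attached negatives behind, so stain the harvested membrane for nuclei and extend digestion if many remain.

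If the gap persists, image an insert live, run that same insert through flow, and sort the positives to inspect them. If they are real and overlying cells contribute little, report flow as your efficiency. Otherwise, report the percentage within the sheet from imaging, with overlying cells listed separately.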